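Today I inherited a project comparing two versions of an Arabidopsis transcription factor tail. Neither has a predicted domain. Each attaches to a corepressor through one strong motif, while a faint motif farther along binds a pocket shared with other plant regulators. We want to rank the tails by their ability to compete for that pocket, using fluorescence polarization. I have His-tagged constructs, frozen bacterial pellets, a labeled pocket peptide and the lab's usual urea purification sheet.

A ranking is only useful if both tails reach the plate in working condition. The absence of a domain does not exclude local structure that presents two motifs together. Urea could disrupt it beyond what dialysis repairs, and I might end up ranking recovery from urea. An ordinary binding check could miss this because the strong motif would still hold on.

First, and most importantly, I will purify natively. The pellets get cold lysozyme lysis, followed by nickel resin in 50 mM phosphate, pH 8, and 300 mM NaCl. Lysis, wash and elution take 10, 20 and 250 mM imidazole, respectively. Nothing will meet urea, guanidine or heat.

Second, each tail needs two controls made by that route, one missing the faint motif and one with its anchor disabled.

Third, I will obtain overall dissociation constants in solution, since washing overstates differences in how fast complexes separate.

Fourth, I will measure the pocket peptide's Kd with each corepressor batch. If it is around 10 µM, I can use 1 µM peptide and 4 µM corepressor.

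Fifth, I will titrate each tail and derive bound peptide, B, from the polarization readings. Calling total peptide L, corepressor P and tail C, I get free corepressor from R = Kd × B/(L − B) and bound tail from X = P − B − R. I then fit the competition constant, Kc = R × (C − X)/X. The lower Kc identifies the better competitor.

Sixth, I will compare the assays. Good cooperation brings Kc close to the overall constant and makes deleting the faint motif costly. Lost cooperation hurts competition disproportionately, whereas a shortage of active protein hurts everything alike.

Finally, if solubility forces me to use urea, that product must match a small native batch in competition and have the correct intact mass, excluding a lost terminal motif. Little is known about how widely such damage occurs, so I cannot assume its size for these tails.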